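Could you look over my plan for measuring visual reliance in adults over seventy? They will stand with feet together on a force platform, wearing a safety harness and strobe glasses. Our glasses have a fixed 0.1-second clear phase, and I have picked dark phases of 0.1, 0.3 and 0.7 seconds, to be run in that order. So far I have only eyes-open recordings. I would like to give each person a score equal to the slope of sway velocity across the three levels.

Hold off on the slope, because your levels may not form a ladder. Someone strongly affected by all three could score zero and appear not to rely on vision.

First, describe each level with two numbers. Divide the dark time by the whole cycle for occlusion, and take the cycle's reciprocal for frequency. You get 50% at 5 Hz, 75% at 2.5 Hz, and 87.5% at 1.25 Hz. As you remove vision, you also slow a flicker that may itself disturb balance.

Second, pilot all three alongside eyes-open and eyes-closed standing. Counterbalance the order and record retries, which add practice and fatigue.

Third, score each level separately as 100 × (level velocity − eyes-open velocity) / eyes-open velocity, and compare them as categories. Healthy young adults on one leg on firm ground tend to plateau by about half occlusion. That cannot be assumed for older people on two feet, so let your pilot establish any ranking.

Finally, if you need a slope, pilot flicker-free dimming or vary occlusion at a constant frequency.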